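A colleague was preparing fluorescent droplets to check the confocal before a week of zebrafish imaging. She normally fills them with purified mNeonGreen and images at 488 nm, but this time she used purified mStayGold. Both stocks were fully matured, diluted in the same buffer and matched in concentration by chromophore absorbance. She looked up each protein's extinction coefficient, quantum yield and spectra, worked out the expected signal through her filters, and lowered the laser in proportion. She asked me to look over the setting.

Her calculation is appropriate. Purified-protein values mislead when an embryo has to make the protein, because signal then also depends on how much folds, matures and persists. That is why swapping mNeonGreen for mStayGold in mRNA-injected, day-old zebrafish calls for unchanged power, despite the promising specifications. Her droplets, however, contain mature, purified protein at matched concentration, which is just what those specifications describe. She should go ahead, dividing her old power by the predicted signal ratio at 488 nm, staying below saturation and checking the first image as usual.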